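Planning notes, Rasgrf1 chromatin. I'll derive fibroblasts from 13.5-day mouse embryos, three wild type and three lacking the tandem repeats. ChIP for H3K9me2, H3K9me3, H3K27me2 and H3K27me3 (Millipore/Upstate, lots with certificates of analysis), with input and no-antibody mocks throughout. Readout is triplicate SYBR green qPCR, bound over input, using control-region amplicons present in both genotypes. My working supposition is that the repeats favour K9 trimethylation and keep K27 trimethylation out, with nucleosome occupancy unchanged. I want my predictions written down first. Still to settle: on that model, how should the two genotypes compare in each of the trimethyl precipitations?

If the repeats promote K9 trimethylation, deleting them should leave fewer control-region nucleosomes carrying that mark. If they also exclude K27 trimethylation, deletion should let that mark in. With occupancy unchanged, bound over input will follow the amount of modification, and the shared amplicons make the genotypes directly comparable.

Rasgrf1 is imprinted, and my qPCR sums the parental alleles. Could that hide the effect? Cancellation would require the alleles to move in opposite directions, which my model gives no reason to expect. An unresponsive allele would just add a constant signal. For example, if the maternal copy already carries K27me3 and the paternal copy gains a similar amount, the total rises roughly twofold, or about one qPCR cycle. The change could therefore be modest, but its direction stands.

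I'll compare genotypes within each antibody, since different precipitation efficiencies prevent me from ranking one mark against another. I'll average the qPCR triplicates to give one value per embryo, so n is three per genotype, with the mocks defining background. The model makes no firm prediction for the dimethyl marks, because each is both a product of methylation and a substrate for the next step.

My predictions are that H3K9me3 bound over input will be higher in wild type and fall towards background without the repeats, while H3K27me3 will be lower in wild type and rise in the repeat-deficient fibroblasts.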